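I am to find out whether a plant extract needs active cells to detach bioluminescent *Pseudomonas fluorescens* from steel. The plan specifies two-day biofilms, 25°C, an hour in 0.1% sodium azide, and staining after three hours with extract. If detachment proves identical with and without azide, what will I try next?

I would be equating "inhibited" with "stopped", yet a surviving fraction of activity can do considerable work. Bacteria carrying a repressed but hyperactive DNA-moving enzyme can still die out, probably from leaky expression. Here, lingering metabolism could drive detachment that I would wrongly credit to chemistry alone.

*Salmonella* biofilms in dilute broth need around 6% azide for two hours. For my organism, that is only grounds for suspicion.

So I'll titrate 0.5–10%, weighing in the hood and keeping acids away, and record light every 15 minutes. I'll retest in the lowest dose that sustains background, checking that azide alone leaves the film attached. Then I'll rinse it out. If detachment needs metabolism, it should stall and then restart.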